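Preserving tissue can resize its components by different amounts. In paraffin-embedded muscle, X-ray scattering shows the spacing between contractile filaments reduced by roughly a third, while the repeat along collagen fibres shortens only slightly. Anyone using collagen as an internal ruler would think the muscle nearly intact. A sturdy component cannot vouch for its softer neighbour.

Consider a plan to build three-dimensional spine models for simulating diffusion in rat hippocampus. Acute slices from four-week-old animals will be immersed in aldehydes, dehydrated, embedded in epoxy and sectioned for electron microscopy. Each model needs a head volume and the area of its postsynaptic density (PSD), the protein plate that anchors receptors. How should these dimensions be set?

The compact PSD resembles collagen, and the watery head resembles the filament lattice. Raw tracings may give undersized heads that exaggerate concentration changes, while enlarging everything would give oversized synapses.

In similarly prepared mouse cortical slices, heads can be much smaller than after high-pressure freezing even though PSDs are unchanged. Findings vary between laboratories, and for rat hippocampus this is only a suspicion. Test it by dividing each animal's tissue between the chemical protocol and high-pressure freezing with freeze-substitution. Measure about 300 profiles from each preparation, fitting head areas and PSD lengths separately. Draft the models with ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs, then substitute your own factors.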